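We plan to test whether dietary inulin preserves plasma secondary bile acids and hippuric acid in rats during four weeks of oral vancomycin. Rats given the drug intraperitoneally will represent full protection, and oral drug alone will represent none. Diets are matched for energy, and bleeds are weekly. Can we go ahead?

Your standard of normality is itself being dosed. When a reference shares the treatment's effect, the measured range shrinks. Brain researchers see this when the needle used for a saline control activates neurons in the pain-responsive region they are mapping.

Here the injected rats would set the bar too low. The antibiotic's effect would look smaller, and partial protection could pass for complete.

Repeated intraperitoneal vancomycin lowers both your readouts in rats despite mainly renal clearance, probably because some gets into the gut. Define full protection with rats given oral vehicle. If you keep the injected arm, give it its own vehicle and measure faecal drug and community composition. Also follow taurine-conjugated primary bile acids, whose rise is more selective for gut exposure than a fall in hippuric acid, without taking a flat result as proof of sparing.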